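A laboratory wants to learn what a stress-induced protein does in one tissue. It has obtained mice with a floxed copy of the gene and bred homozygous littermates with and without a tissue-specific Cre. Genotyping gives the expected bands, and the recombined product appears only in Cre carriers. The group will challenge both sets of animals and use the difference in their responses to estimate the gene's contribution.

The usual subtraction treats Cre-negative mice as normal, although they carry inserted DNA in every cell.

Let W be the induced protein level in wild types, and let r be the fraction that the insertion preserves. Controls make rW. If Cre removes a fraction f of that, carriers make rW(1 − f), so the difference is rWf. When r is zero, even perfect deletion changes nothing.

The Atf4 floxed allele MGI:4360510 is a reported case, though from only one colony. Its loxP cassette disrupts the first splice donor, leaving homozygotes ATF4-deficient without Cre.

Because neither group reveals W, add true wild types before building cohorts. Sequence the insertion junctions and inspect the splice sites. Intercross Cre-free heterozygotes, induce the protein in homozygous and wild-type littermates, and verify the stimulus with an independent marker. After background and loading correction, calculate r = homozygote signal / wild-type signal.

A value near one, with normal phenotypes and protein loss after Cre, justifies the subtraction. An intermediate value requires wild-type controls throughout. A value near zero calls for another allele.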